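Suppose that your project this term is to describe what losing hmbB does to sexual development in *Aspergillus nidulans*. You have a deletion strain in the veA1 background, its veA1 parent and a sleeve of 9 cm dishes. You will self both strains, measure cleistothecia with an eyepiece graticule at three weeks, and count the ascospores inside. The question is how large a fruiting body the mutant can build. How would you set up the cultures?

Grow them on deep agar and leave the lids unsealed. That means 40–45 mL of complete medium per dish, at 37 °C in the dark. Give the colonies free edges and search there, because that is where a few mutant cleistothecia reach normal size. Ordinary plates, taped or not, show you only about half the attainable diameter, while the parent looks fine. Whether depth works by limiting oxygen or by providing water and nutrients remains open. Spore viability stays low, so score the large cleistothecia separately and plate thousands of their spores.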